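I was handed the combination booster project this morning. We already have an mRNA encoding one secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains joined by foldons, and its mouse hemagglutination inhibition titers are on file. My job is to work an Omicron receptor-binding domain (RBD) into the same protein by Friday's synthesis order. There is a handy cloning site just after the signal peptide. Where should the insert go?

I should append the RBD at the C-terminus, giving signal peptide, B, H3, H1, RBD. The handy site would put a domain ahead of B HA, which can lower inhibition titers against B and sometimes neighboring H3, even with flanking foldons and long linkers. I can keep the repeated foldons, but they do not make positions interchangeable. Going last should cost little RBD-binding antibody. Since the evidence is limited to mice and one B strain, I will check titers against all three strains alongside our existing fusion.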